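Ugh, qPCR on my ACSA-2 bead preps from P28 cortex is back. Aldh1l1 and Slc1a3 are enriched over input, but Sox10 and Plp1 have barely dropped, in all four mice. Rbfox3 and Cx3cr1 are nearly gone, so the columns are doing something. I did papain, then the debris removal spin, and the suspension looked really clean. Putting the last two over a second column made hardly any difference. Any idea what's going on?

My best bet is that the beads are capturing oligodendrocyte lineage cells, which survive the debris spin and can make up a sizeable share of the eluate at this age. ACSA-2 recognises ATP1B2, which is highest on astrocytes but is also present on some of these cells, and a column can retain even dimly labelled cells. That would explain why neurons and microglia wash out while a second column changes nothing.

The other candidate is residual myelin, which can survive the debris spin even when the suspension looks clean. It could contribute Plp1 signal, but the persistent Sox10 points more towards whole cells.

To tell them apart, stain input and eluate for ACSA-2 and O4, with viability and cell-permeant nuclear dyes. Nucleated O4-positive, ACSA-2-dim events mean co-captured cells, while O4-positive events without nuclei mean myelin. The beads can reduce ACSA-2 staining, so set that gate with care. Meanwhile, run Pdgfra and Mog on your existing cDNA to see whether you have precursors, mature oligodendrocytes or both.

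For the next prep, I'd deplete O4-positive cells before selecting. After debris removal and FcR block, incubate with anti-O4 beads for 15 minutes in the fridge, wash, and pass over an LS or LD column. Keep the flow-through and washes, and only then add ACSA-2 beads, or the depletion column will take your astrocytes too. Add Myelin Removal Beads II to the depletion if you find myelin, though alone they may miss cells bearing little of it, or anti-CD140a beads if Pdgfra is high. Peeling the white matter off the underside of the cortex also cuts the load.

Split one suspension and run it with and without depletion, keeping every fraction, since you will lose some astrocytes. You want Sox10 and Plp1 to fall substantially against input while Aldh1l1 holds, but expect some carry-over. If much more than 5 to 10% of live cells remain O4-positive, titrate the beads or repeat the depletion. Failing that, sort live ACSA-2-bright, O4-negative cells by FACS, which lets you exclude the dim cells that a magnet keeps.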